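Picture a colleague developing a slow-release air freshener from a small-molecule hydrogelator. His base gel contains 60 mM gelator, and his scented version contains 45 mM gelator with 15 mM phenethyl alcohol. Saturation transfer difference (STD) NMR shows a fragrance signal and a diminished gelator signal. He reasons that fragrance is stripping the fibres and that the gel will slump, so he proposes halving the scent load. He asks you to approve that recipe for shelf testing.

The proposal could sacrifice half the fragrance for nothing. In certain amino acid hydrogels, an additive lowers gelator STD even when stiffness holds or increases, and the additive can become part of the network. His system needs checking before he reads the signal as damage.

The main gap is the reference, which holds a third more gelator than the scented sample. He needs an unscented 45 mM gel, prepared identically. For both, he should measure initial STD build-up slopes and integrate dissolved gelator against a coaxial standard.

Should the slopes match to about 10%, he can attribute the decline to dilution or noise. If the scented gel's slope is lower and more gelator is dissolved, softening needs testing. If no more is dissolved, net stripping is unlikely. Wet-gel carbon-13 cross-polarisation magic angle spinning will then show whether fragrance is held rigidly, with broad peaks and gelator-like STD supporting incorporation. Powder diffraction checks for separate crystals.

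Ask for this comparison and for rheology, and send the full scent load to shelf testing if that gel is stiff enough.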